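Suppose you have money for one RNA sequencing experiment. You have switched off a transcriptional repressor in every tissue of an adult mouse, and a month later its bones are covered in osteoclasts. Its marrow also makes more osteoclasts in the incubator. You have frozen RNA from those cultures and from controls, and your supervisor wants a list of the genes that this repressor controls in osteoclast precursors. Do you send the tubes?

Hold on to them, and think about where those cells spent that month. Their neighbours were mutant too, and their hormonal surroundings may have changed. Precursors can bring that experience into defined medium, enough to account for the whole phenotype. Your list could be highly reproducible and still describe only a response to other tissues.

So start again with floxed CreERt2 animals and Cre-negative littermates that have never seen tamoxifen. Grow macrophages, and give half of each preparation 300 nM 4-hydroxytamoxifen for 72 hours and half vehicle. Make sure the protein is gone. Then add RANKL, including a submaximal dose, and count osteoclasts. Take treated minus vehicle in each genotype, and subtract the Cre-negative answer from the Cre-positive one.

If the excess returns, sequence that experiment using the same contrast. If it is convincingly absent, other cells become the better suspects, though you could have missed an earlier progenitor or a signal the dish lacks. We don't know how common this problem is, so check before you spend the money.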